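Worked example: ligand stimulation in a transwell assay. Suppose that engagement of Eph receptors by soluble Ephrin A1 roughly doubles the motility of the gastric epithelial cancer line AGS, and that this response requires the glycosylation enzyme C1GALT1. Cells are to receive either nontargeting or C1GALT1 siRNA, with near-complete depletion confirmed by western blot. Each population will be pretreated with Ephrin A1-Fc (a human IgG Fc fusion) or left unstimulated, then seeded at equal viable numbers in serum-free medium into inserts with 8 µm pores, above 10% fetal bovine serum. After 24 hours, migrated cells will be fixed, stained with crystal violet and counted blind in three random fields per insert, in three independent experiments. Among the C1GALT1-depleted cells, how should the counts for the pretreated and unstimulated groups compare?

A transwell assay counts cells that crawl through the pores toward an attractant, here serum. With equal viable numbers seeded and the same serum below every insert, differences in the counts mainly reflect differences in motility. Ephrin A1-Fc is a soluble ligand, held as a dimer by its Fc portion, that binds and activates EphA receptors. C1GALT1 builds the core 1 O-glycans on cell surface proteins, and under our supposition the ligand cannot raise motility without it.

Because the comparison group receives no protein, we might ask whether the Fc portion could change migration by itself. To separate the two depleted groups, it would need a receptor on these cells and a route to motility independent of C1GALT1. The classical signalling Fcγ receptors belong mainly to immune cells, and a gastric epithelial line is not expected to carry them at meaningful levels. Epithelia can express FcRn, but this is chiefly a transport receptor that binds IgG in acidic endosomes and binds poorly at the pH of culture medium. The tag is therefore very unlikely to shift the counts appreciably.

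That leaves the Eph response, which near-complete depletion of C1GALT1 should largely remove. Knockdown may also change basal migration, but both depleted groups share that change, so it does not affect their comparison.

**Among C1GALT1-depleted cells, the pretreated and unstimulated groups should give about the same counts**, a ratio near 1 within experimental scatter. Cells given nontargeting siRNA should show roughly twice as many migrated cells after pretreatment, confirming that the ligand was active.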